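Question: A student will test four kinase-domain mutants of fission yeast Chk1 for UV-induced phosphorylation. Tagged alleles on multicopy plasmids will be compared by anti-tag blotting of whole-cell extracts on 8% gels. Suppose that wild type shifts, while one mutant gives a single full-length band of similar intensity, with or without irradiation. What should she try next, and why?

Model answer: Instability is an unlikely explanation, because the mutant is full length and normally abundant. The weakness is that a strong positive control is being used to certify a negative. Every test has a floor, beneath which partial and absent responses look alike. Thus a pressure difference that slows contractions in short rat lymph vessels usually does nothing to healthy long ones, probably because flow drags too gently on their walls.

Here the floor is the faintest visible upper band. Multicopy expression reduces the proportion shifted, and mutation can take it below visibility, so she risks calling a phosphorylated protein unphosphorylated.

The missing shift settles nothing, despite the control. She should immunoprecipitate Chk1 from about 10 mg of treated and untreated extracts, then divide each sample between phospho-S345 and anti-tag blots. A reproducible induced band of any strength means yes. Its absence means "no detectable S345 phosphorylation", provided that recovery resembles wild type, wild type responds, and S345A and empty vector give no signal.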